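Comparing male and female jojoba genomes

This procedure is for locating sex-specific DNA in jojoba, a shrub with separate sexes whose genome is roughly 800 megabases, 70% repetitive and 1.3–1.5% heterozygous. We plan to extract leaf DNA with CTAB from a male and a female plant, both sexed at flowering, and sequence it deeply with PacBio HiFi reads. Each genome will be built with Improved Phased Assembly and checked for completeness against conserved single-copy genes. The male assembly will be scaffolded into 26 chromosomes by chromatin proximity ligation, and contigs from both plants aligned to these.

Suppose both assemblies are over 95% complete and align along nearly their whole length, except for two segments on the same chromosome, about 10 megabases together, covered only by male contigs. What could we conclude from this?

The detail to notice is that each sex is represented by one plant. Any two individuals of an outcrossing species differ in which stretches of DNA they carry, so a sequence found only in this male need not belong to males generally.

How well would ordinary variation explain this result? Heterozygosity of 1.3–1.5% mostly reflects single-base changes and small insertions or deletions, which do not prevent long contigs from aligning. Transposon insertions and other presence–absence differences are usually kilobases long, scattered over all the chromosomes and found in both plants. Here we have two blocks averaging about 5 megabases, over 1% of the genome together, confined to one chromosome and one plant, while nearly everything else aligns. An unrelated polymorphism of that size is possible but would be unusual. It is, however, just what we expect where a Y chromosome has stopped recombining with the X and accumulated its own sequence.

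A gap in the female assembly is also an unlikely explanation. Deep HiFi reads span most individual repeats, both assemblies are highly complete, and random dropouts would not concentrate in two large blocks on one chromosome.

We can therefore conclude that these segments are very probably the male-specific regions of a Y chromosome, pointing to an XY system in jojoba. The aligned remainder of that chromosome is sequence shared with the X. Within the segments, unique sequence should show about half the autosomal read depth in the male and essentially none in the female.

The comparison does not tell us which gene determines sex, or whether the boundaries are identical in every male. The next steps are to annotate the segments for candidate regulators of flower development and to design PCR markers from their unique sequence. Running those markers on unrelated plants of known sex would confirm the linkage and provide a way to sex seedlings years before they flower.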